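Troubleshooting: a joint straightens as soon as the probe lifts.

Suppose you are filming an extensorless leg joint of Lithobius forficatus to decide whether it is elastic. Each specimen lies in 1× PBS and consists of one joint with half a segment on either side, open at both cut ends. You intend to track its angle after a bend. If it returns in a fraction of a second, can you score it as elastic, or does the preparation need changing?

Score the joint as elastic and keep the preparation as it is.

Rapid straightening is ambiguous when the specimen is a whole detached leg. Such a leg may retain hemolymph, and bending could then raise enough pressure to push it straight. A Spirostreptus millipede shows why that matters, since its freshly detached legs recoil although its isolated joints do not extend. Your specimen, however, is a single joint between two open half-segments. It cannot hold pressure, and nothing spanning several segments remains intact to pull on it. The return comes from elasticity at the joint, and it is normal for this centipede.

Carry on with the measurement.

1. Hold one half-segment still and leave the other free to swing clear of the dish. Keep the piece covered with PBS so that it does not dry.
2. Align the plane of bending with the image plane, so that the angles on screen are true angles.
3. Film the resting position, using a frame rate high enough to capture many frames during the return.
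4. Flex the joint to your chosen angle and withdraw the probe cleanly, without flicking the free end.
5. Measure the angle in each frame, starting from the first one in which the probe is clear. Record the angle recovered and the time taken, using the same endpoint for every specimen.
6. Repeat with comparable bends on joints from other animals, and summarize the results by animal.

If you also want to locate the spring, finish by cutting the membrane from the ventral side, sparing only the dorsal hinge, and film once more. Expect extension to be nearly abolished.

There is no enclosed fluid to investigate by venting or refilling. Describe the specimens as open, isolated joints, give their return times, and report the recoil as elastic.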